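Blotting purified proteins, one per lane, is meant to reveal which of them an antibody recognises. A nanobody against paired histones H2A and H2B leaves all those lanes blank. It still detects a band in cell extract, where the two run close together and probably reunite on the membrane. Testing components singly can exclude the right answer.

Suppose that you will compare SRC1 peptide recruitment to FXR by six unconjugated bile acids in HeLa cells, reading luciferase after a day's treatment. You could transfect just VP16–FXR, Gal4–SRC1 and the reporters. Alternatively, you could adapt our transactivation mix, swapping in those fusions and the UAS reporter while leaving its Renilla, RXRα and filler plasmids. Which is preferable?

The shorter recipe supplies half of a natural pair, and half a pair may present a poor binding surface. FXR without RXR is like H2A without H2B, except that cells contribute some RXR, probably too little. Weaker bile acids would risk being scored as inactive.

Choose the adapted mix, because recruitment to FXR can require added RXR even when Gal4 anchors the complex to DNA.

1. Use 5 ng of each fusion and about 5 ng of RXRα per 96-well transfection. RXR must carry neither Gal4 nor VP16.
2. Pilot vehicle, a strong agonist and a weak one, with and without RXR, keeping total DNA equal.
3. Titrate to the lowest RXR dose giving clear, repeatable induction, and use it for all six acids.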